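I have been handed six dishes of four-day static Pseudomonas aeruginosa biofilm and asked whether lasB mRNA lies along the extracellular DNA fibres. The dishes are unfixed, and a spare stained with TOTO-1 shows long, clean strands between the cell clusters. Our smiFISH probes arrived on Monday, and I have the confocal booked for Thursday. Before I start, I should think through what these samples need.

My instinct is to keep the matrix untouched, but the DNA shields its bound RNA from probes, so I could get blank fibres with lasB present. I need to digest them partly before hybridising. I'll give parallel dishes 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, then rinse. I expect to need 0.05–0.1 mg/mL. Too much destroys the fibres, so I'll take the lowest dose giving clear signal on continuous strands. My negative controls get that dose too, since undigested ones would be blank regardless.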